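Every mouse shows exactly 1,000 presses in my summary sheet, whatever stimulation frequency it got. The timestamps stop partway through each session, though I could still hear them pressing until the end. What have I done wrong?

You have almost certainly hit a storage limit, most likely a timestamp array with 1,000 slots. Once it filled, recording stopped, and your summary counted the stored entries. Search the acquisition program for 1000 and 999. In MED-PC, for example, a DIM statement of 999 gives exactly 1,000 elements. Enlarge the array well beyond any plausible count, perhaps to 20,000, and do the same for the other event arrays. On a small microcontroller, stream each event to the computer instead, because memory will run out.

The next possibility is a maximum of 1,000 rewards or responses that ends the task while the levers stay available. Raise that limit and let elapsed time end the session. Less likely, your export or analysis script reads only the first 1,000 entries, in which case you just need to widen its range.

Open one raw file first. If it contains later presses, the problem is downstream and your data are intact. Otherwise, check the recorded end time. An ending at the thousandth press suggests a session limit, whereas a full-length session suggests a full array. To confirm, trigger 1,100 presses in an empty box and watch whether the laser still fires after 1,000. This matters because, if stimulation stopped, the mice spent the rest of each session in extinction and should get a few normal sessions before retesting.

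Unsaved timestamps cannot be recovered, but totals may survive in a separate counter or another system that recorded the laser triggers. Failing that, calculate presses per minute up to the last timestamp, or compare counts within an opening window shorter than the fastest time to 1,000. Either may still reveal a frequency effect, though you will need to rerun for whole-session totals. Don't analyze the 1,000s as real counts.

Before the next run, add a press counter that is independent of the array, and have your summary flag any mismatch between it and the number of timestamps.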